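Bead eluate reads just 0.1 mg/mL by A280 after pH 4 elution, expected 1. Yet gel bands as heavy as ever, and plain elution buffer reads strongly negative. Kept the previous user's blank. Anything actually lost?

Probably nothing is lost. Plain elution buffer should read zero, so the old blank absorbed more than your buffer and is pulling every reading down. Your normal gel bands support that.

1. Clean the pedestal or cuvette and blank with your own elution buffer, including any neutraliser in the same proportion as in the sample.

2. Check that a fresh aliquot of that buffer reads near zero, then reread the eluate. For IgG, 1 mg/mL gives an A280 of about 1.4 at a 1 cm path.

3. If the buffer won't hold zero, use another instrument or a Bradford assay, with an IgG standard if this is antibody.

You can estimate the answer now by subtracting the buffer reading from the sample reading. If the buffer showed minus 0.9 mg/mL, for example, you have your expected 1 mg/mL.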